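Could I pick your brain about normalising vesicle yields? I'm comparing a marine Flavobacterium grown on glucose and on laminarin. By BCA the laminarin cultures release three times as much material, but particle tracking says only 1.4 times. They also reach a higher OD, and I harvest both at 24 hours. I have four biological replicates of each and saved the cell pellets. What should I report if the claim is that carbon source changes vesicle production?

Report particles per unit of cell biomass as your main result, with vesicle protein per biomass and protein per particle alongside. Your numbers don't yet show increased production: if the laminarin cultures have 1.4 times the biomass, the particle difference disappears.

Use the saved pellets to measure total cell protein, accounting for the culture volume harvested, since carbon source can change cell size and therefore what OD means. Normalise each replicate separately, plot all four, and give the fold change with a 95% confidence interval calculated on log values. Include the yields per ml, ODs and size distributions.

The roughly twofold rise in protein per particle may reflect different cargo, as laminarin induces uptake proteins and enzymes in many flavobacteria. However, residual sugars can react in BCA, and particle tracking misses small vesicles. Put both uninoculated media through the whole isolation and both assays. A lipid dye such as FM4-64 gives an independent yield estimate, and a gel of vesicles beside cell lysate helps reveal lysis.

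At 24 hours the cultures may also be in different growth phases, so these data describe accumulation. To claim a change in production, sample two or three times during exponential growth, take cell counts, and divide the particle increase by average cell number and elapsed time.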